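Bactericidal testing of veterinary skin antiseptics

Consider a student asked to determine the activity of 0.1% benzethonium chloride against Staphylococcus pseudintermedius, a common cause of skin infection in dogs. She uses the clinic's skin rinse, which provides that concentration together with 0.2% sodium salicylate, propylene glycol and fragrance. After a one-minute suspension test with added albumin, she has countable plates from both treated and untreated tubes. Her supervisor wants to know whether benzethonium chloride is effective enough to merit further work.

A quick verdict would blame benzethonium chloride for every surviving colony and might discard a good antiseptic. The rest of a formulation can subtract activity even when it has none of its own. Benzethonium is a cationic surfactant, and salicylate is an aromatic anion that may associate with it and reduce the amount available to act. More replicates of the rinse would only measure any such bias more precisely.

Begin by screening all the ingredients and putting the suspects on a molar scale, where mM = 10,000 × percent (w/v) / molecular weight. With molecular weights of 448 and 160, the rinse holds about 2.2 mM benzethonium chloride and 12.5 mM sodium salicylate.

Next comes the step on which the answer depends. Dissolve pure benzethonium chloride at 0.1% and test it beside the rinse. In further tubes, add back salicylate and any other suspect, one at a time. Ideally, also test the vehicle. Use the same pH, albumin load, inoculum and one-minute exposure throughout.

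Neutralize promptly. Show for each preparation that a small inoculum can be recovered from the neutralized liquid, and note the lowest detectable count.

Express killing as log10(control CFU / treated CFU), where CFU means colony-forming units and the controls undergo identical handling. A drop on adding salicylate that exceeds replicate variation demonstrates antagonism. When both preparations give blank plates, dilute them or reduce the contact time and compare again.

Then ask whether the reconstructed mixture performs like the rinse. If it does not, investigate the remaining ingredients and assay the active's concentration.

Suspicion of salicylate rests here on analogy with benzoate, which weakens cetylpyridinium chloride, and the evidence for that is itself limited. Only the added tubes can show whether this pair interacts and by how much. Meanwhile, the student should record her result under the rinse's name.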